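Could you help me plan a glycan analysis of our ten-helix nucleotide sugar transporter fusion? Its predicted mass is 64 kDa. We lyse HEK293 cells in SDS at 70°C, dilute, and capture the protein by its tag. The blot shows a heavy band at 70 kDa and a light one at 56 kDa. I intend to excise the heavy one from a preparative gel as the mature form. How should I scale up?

Settle which band to cut first. Your 56 kDa band could be the glycosylated monomer, because such hydrophobic proteins often migrate fast. Hot SDS lysis, even at 65°C, can leave most of it in a tidy aggregate about a quarter higher, glycans included.

Split a harvest. Treat half as before. Solubilize membranes from the rest in 1% dodecyl maltoside overnight at 4°C, spin, and give the supernatant a night in reducing SDS buffer at room temperature. Blot both. If 56 kDa gains as 70 kDa fades, scale up the cold preparation and pursue the lower band. If nothing changes, 70 kDa remains a candidate.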